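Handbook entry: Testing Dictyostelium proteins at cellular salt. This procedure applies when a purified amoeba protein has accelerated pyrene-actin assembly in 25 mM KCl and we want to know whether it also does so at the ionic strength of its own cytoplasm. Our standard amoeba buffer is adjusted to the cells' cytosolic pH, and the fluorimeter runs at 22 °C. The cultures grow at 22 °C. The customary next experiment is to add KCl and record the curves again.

Raise the KCl as usual and leave the other settings alone.

1. Keep the temperature and pH. Adding only salt can hide activity when an assay is colder and more alkaline than the protein's home, as with mammalian talin and vinculin at room temperature and pH 7.8. Here both already match the organism.
2. Divide each maximum slope by that of actin alone in identical buffer, because salt also affects spontaneous assembly.
3. Accept any loss of stimulation as real salt sensitivity, provided the same preparation still works in 25 mM KCl.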